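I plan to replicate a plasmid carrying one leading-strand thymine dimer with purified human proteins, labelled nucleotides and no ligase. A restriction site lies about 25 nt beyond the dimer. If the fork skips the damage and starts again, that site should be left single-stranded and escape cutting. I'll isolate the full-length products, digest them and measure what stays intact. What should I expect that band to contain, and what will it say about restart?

A hasty result would call the whole band restart, and could overestimate it. With budding yeast proteins and no ligase, some lagging-strand daughters survive BamHI cutting 20 nt past a dimer. Human proteins may behave differently, so I should expect a possible mixture and check.

After digestion, I'll remove unreplicated methylated template with DpnI, then run a native gel followed by a denaturing second dimension. A re-primed daughter will separate into a stalled strand ending at the dimer and a restart strand covering the DNA beyond it. A lagging-strand daughter will release Okazaki fragments. The stalled and restart strands must vanish with undamaged template and, separately, when I block initiation.

If Okazaki fragments appear and I need cleaner material, I can try more enzymes. In yeast, three with sites out to about 85 nt remove nearly all the contamination while restart strands remain, though any daughters with shorter gaps would be lost. To detect restart, one cut is enough, so I'll keep my single site and judge by the strands.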